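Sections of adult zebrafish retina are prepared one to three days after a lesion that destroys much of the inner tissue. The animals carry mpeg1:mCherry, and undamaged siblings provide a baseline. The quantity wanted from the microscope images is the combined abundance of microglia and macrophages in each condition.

Any image contains two classes of leukocyte, those with detectable reporter and those without. The second class is nearly empty at baseline, but after acute damage it includes many apparent macrophages. Scoring mCherry, alone or with another label, therefore loses cells specifically from injured samples. L-plastin antibody reveals both classes, so apply it and count their sum. That sum can also contain neutrophils. Hence, for each day sampled, confirm that Mpx-positive cells are rare and that H&E shows chiefly macrophage morphology before treating it as microglia plus macrophages.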